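Dear student,

A fly geneticist would take it for granted that a widely shared breeding tool does only its advertised job. Yet a common chromosome carrying ovoD, used to obtain embryos without a maternal gene product, kills flies that also inherit a grainyhead mutation. The insertion probably breaks that same gene.

Worm researchers might likewise trust the stock-center ceh-17 mutant, whose nearly normal amount of sleep suggests that the gene hardly matters. Crossing away its background uncovers a deficit. Both stocks carry more than their labels say, which is worth remembering in your project.

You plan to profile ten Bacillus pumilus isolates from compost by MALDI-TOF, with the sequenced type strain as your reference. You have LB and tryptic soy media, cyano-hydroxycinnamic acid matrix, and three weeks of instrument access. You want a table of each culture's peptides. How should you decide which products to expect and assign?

Your definition of normal also rests on one inherited stock. Its genome is the label, and its chemistry needn't agree. This type strain has the pumilacidin cluster but no detectable pumilacidin. You might conclude that your extraction failed, or that producing isolates belong to another species. Unlike the worm's problem, this one has no established cause or cure, so you must measure around it.

Assign products from each strain's own spectra, even for the reference, and include a known pumilacidin producer in every batch. Wash cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, measure supernatants separately, and scan m/z 800–3500. Supernatants will often show bacillibactin at 883.4, which isn't diagnostic. Judge pumilacidin in the cell washes, where it forms a 14 Da ladder around 1050–1150, and confirm it by fragmentation before it enters your table.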